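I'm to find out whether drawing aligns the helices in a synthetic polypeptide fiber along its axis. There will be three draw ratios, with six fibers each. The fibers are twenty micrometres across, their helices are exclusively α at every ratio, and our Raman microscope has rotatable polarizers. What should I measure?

Amide I would lump all the helices together, and lumped measurements can hide opposing changes. Dendritic cell counts in inflamed lungs can hold steady during depletion because one subset expands as others vanish. In silk, something similar probably lets aligned 3₁-helices offset the polarization of aligned α-helices.

But that takes a second helix type, and these fibers have only one. As α-helices line up with the axis, they all push amide I the same way.

I'll use amide I, then. I'll fit its helical peak in parallel and perpendicular spectra, keeping their relative intensities, and calculate (I∥ − I⊥)/(I∥ + I⊥). A reproducible rise with draw ratio will indicate increasing axial alignment.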